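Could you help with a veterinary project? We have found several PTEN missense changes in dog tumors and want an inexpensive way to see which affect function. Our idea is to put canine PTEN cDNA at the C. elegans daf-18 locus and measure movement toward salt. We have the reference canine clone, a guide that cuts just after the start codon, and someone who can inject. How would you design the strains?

The usual design drops the cDNA between the worm's promoter and 3′ UTR, but that can make even normal PTEN look inactive despite a perfect insertion and full-length mRNA. You would then have no way to distinguish harmful variants.

Start from the configuration that works for human PTEN. Keep the daf-18 promoter and follow it with GFP::T2A, in-frame canine PTEN with its stop codon, the unc-54 3′ UTR, and a loxP-flanked cassette encoding neomycin resistance and pharyngeal GFP. Use arms of about 500 bp and do not excise the cassette. Preserve every element, as their individual effects have not been separated.

Applying this to the dog sequence is an extrapolation, so first make only the reference and a null lacking PTEN. Run both alongside wild type on overnight gradients from 50 mM NaCl plugs, allowing 100–200 adults per plate 40 minutes. Score each plate's zone counts as (salt−control)/(salt+control).

When rescue clearly exceeds plate variation, build your variants identically, adding inactive G129E as a control. If it does not, try array overexpression in the relevant tissue before blaming the canine protein.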